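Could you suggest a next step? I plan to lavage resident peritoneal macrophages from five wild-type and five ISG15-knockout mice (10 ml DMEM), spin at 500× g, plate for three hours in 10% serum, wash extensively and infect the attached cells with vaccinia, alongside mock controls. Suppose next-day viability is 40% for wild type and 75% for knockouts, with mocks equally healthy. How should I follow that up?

A viability assay responds to whichever cells are in the well, and lavage contains plenty of B cells and other leukocytes, so I first considered whether they could produce your difference. Three hours of adherence and extensive washing usually leave roughly 90% macrophages, however. If macrophages of both genotypes really survived at 40%, completely resistant contaminants would need to supply nearly 60% of the knockout signal, and almost none of the wild-type signal, to give 75%. Realistic contamination would shift the result by only a few points. An F4/80 stain on a spare well would document this.

The other question is whether the signal reflects death. ATP and tetrazolium assays respond to metabolism, which infection can alter, while dye counts on attached cells miss those that have floated off. Equally healthy mocks argue against a baseline difference, and a 35-point gap is more likely to be real survival. If ISG15 had no effect on the response, you would expect both genotypes to fall about equally relative to their mocks.

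I would take this as evidence that ISG15 promotes macrophage death after vaccinia exposure, and next ask whether the knockouts are less infected or are equally infected but die less readily. Run one time course at matched virus per attached cell, sampling at about 2, 6, 12 and 24 hours. Measure the fraction expressing an early viral protein such as E3, infectious yield by plaque assay, and death by annexin V, a membrane-impermeant dye and cleaved caspase-3, including floating cells. Vaccinia often replicates poorly in primary mouse macrophages, so flat titres alone would not mean failed entry. Equal early infection with less caspase activation would point to an ISG15-dependent apoptotic response, whereas fewer infected cells would point to entry or early gene expression. You could then test whichever emerges by restoring ISG15.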